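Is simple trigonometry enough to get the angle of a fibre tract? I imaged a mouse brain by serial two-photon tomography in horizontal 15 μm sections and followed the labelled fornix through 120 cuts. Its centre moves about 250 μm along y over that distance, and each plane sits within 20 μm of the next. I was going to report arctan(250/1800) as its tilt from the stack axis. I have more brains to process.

Reporting that 8° would credit the fornix with a tilt that may partly or wholly belong to the instrument. A slip of about 2 μm per section would produce your entire displacement while easily passing your neighbour check. Such drift can total a few hundred microns, largely along one axis. Stage logs can miss it, and tissue registration cannot distinguish it from an oblique tract. Without an independent reference, this stack cannot establish the angle.

For your remaining brains, use spheres, since their cross-sections are centred on the same lateral point at all depths.

First, stir fluorescent agarose beads of roughly 90 μm diameter into the embedding medium. They must show in every imaging modality you use. You want a few hundred in each plane, and no fewer than 20 for affine registration.

After stitching, outline the beads, for example by U-Net followed by watershed. A radially symmetric fit gives each one's radius, centre and centre uncertainty σ. Drop poor fits and unrealistic sizes. Link beads across consecutive planes by nearest neighbour, retaining those found in two or more physical sections.

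Now estimate every plane's offset d in one calculation. Bead b in planes i and j contributes r = (y_bi − y_bj) − (d_i − d_j). Hold one plane at zero and minimise Σr²/(σ_bi² + σ_bj²), then treat x the same way. Subtract these offsets from the coordinates. In terms of the raw displacement Δy, your tilt is arctan[(Δy − Δd_y)/Δz].

If you image the collected sections, use their bead patterns to recover order and flips, align them coarsely, and fit affine transforms from their bead centres to the corrected volume.

Finally, check that beads left out of the fit have no consistent lean. Graph the offsets with error bars against depth and compare their direction with the blade's travel. The blade is a suspected cause only, and the magnitude above comes from one group's microscope, so yours may differ.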